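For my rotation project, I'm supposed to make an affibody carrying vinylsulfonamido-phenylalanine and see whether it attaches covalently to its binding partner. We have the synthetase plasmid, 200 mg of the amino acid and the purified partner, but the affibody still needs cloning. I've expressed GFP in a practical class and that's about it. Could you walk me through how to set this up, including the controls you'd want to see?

The experiment is to mix the two proteins and look for a band at their combined mass on a denaturing gel. Site choice matters most, because the vinylsulfonamide must sit beside a nucleophile on the partner. Using a structure or AlphaFold model of the complex, pick three or four affibody positions at the interface edge that point towards a lysine, histidine or free cysteine.

Order each gene with a TAG codon at one chosen position, plus the unmodified parent. Use a cysteine-free affibody with a C-terminal His tag, so only full-length protein purifies, and end it with TAA. The vector needs a different origin and antibiotic marker from the synthetase plasmid, which should also carry the tRNA. While waiting, test the system on a TAG-containing GFP if someone has one.

Cotransform BL21(DE3) and grow 25 mL cultures to an OD600 of 0.6. Add 1 mM amino acid, 0.5 mM IPTG and any inducer the synthetase needs, then express overnight at 25 °C. Each culture uses about 7 mg, leaving plenty for repeats. Include one without amino acid, which should give little product. Purify on nickel resin, exchange into PBS and confirm incorporation by intact mass. Avoid DTT, mercaptoethanol and Tris, which can consume the reactive group, and ask a labmate to join your first purification.

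Incubate 5 µM partner with 25 µM affibody at 37 °C, sampling at 0, 1, 4 and 24 hours. Boil samples immediately in reducing SDS buffer and look for a growing band about 7 kDa above the partner. Run each protein alone, parent affibody with partner, modified affibody with an unrelated protein, and a competition with excess parent, which should slow the reaction.

If the partner is large, the shift is easier to see by blotting for a tag unique to the affibody. If nothing appears, try pH 8.5 and check that the variant still binds, then move the site. If the modified affibody alone shows dimers or a ladder, the His tag or nickel step may be contributing, so try it untagged and purified by ion exchange before abandoning that position.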